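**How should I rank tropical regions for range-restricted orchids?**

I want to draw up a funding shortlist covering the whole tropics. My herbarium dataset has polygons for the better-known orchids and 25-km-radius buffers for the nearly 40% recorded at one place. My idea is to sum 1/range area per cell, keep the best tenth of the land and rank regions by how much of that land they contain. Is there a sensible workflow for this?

Sort out the species weights first, because your ranking inherits them. One buffer covers about 1,960 km² and counts roughly 25 times as much per cell as an orchid spanning 50,000 km². When such buffers are common, they can fill the top tier with scattered flecks, and a region might rise simply through having many collecting sites.

Make your planned map on an equal-area grid, then display record density and established orchid endemism centers over it. With only a few flecks, carry on with 1/A. If botanists have worked the adjacent country well and those orchids aren't there, stay at or near that weighting too.

If the flecks are collecting spots with blank land around them, try 1/(A + c), where A is range area. Start at c = 60,000 km², which cuts the contrast above to less than two. That figure wasn't chosen for orchids, so compare 15,000 and 120,000 as well. Select a value that suppresses the flecks without losing compact, established centers. Then recalculate the top 10% and rank your regions by the area they hold within it.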